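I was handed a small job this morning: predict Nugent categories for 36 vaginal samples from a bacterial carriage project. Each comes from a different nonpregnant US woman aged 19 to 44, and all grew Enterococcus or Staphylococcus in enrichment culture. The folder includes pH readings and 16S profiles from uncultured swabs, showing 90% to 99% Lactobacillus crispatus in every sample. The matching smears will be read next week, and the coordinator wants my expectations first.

I should predict 0–3 for all 36, using the usual reasoning from taxa to cell shapes.

The culture results made me pause, because that reasoning fails when Enterococcus or Staphylococcus dominates the sequence profile and Lactobacillus, Gardnerella and BVAB1 are all scarce. The points then suggest an intermediate score, while the smears most often come back low. Here, though, at least nine reads in ten belong to L. crispatus. Enrichment can recover a tiny minority population, so growth tells me only that the cocci were present. These are ordinary Lactobacillus-dominated communities, and I need no special adjustment.

First, I will match each profile to its slide by participant and collection date, as I would for any paired dataset.

Second, I will translate the taxa. L. crispatus should appear as large Gram-positive rods. More than 30 per oil-immersion field earn zero points, and five to 30 earn one. I expect few small Gram-variable or Gram-negative rods and few curved rods, so those components should add little. Cocci are not scored.

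Third, I will record the low category for each woman. I will not give an exact score, since read proportions cannot tell me how many cells will lie in a field.

Fourth, I will look at pH for support. I expect mostly 4.5 or below, but an occasional higher reading would not change my entry.

Fifth, I will ask that the microscopist see neither my predictions nor the laboratory results, and confirm that the reporting categories are 0–3, 4–6 and 7–10.

Finally, I will compare the readings with my predictions and request another look at any slide above 3. My note to the coordinator will say that low scores are expected throughout because lactobacilli dominate every sample.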